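A fluorescent reporter is supposed to guide recording electrodes to human cells grafted into mouse brain. Some cells go dark as they become neurons, probably through silencing, so recording only bright ones may understate the graft's maturity.

Another reporter is supposed to flag activated fibroblasts after a mouse heart attack. Early on it misses most of them, probably because fluorescence trails the activation protein, and the "negative" fraction fills with activated cells.

In both, a genetic tool's reach shifts as cells change state.

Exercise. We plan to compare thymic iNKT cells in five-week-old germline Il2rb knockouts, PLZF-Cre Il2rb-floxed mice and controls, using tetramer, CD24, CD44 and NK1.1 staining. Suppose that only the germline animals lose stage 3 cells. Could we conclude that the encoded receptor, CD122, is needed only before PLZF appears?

Solution. This inference assumes that a tool covers every developmental stage, although cells it has yet to affect behave normally and conceal the effect. Cre replaces the reporters here, and receptor-bearing "knockout" cells are the misfiled neurons or fibroblasts. A later requirement could thus be wrongly excluded.

We could not. PLZF-Cre deletion is rare at stage 0 and still incomplete at stage 3, and even deleted cells retain some CD122, which probably accounts for the normal populations. A deletion reporter alone is therefore insufficient. Stain CD122 in deleted cells at every stage against stage-matched controls, subtracting background from both. Date the loss from those measurements, and while protein remains, leave open both residual signalling and an earlier requirement.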